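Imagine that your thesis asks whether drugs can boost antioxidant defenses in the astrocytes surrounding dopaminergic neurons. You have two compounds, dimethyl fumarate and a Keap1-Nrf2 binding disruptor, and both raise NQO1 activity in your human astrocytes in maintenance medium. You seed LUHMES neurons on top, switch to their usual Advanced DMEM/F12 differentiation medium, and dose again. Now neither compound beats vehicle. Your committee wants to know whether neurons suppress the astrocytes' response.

A fold change depends as much on its denominator as on its numerator. You get a value of one when nothing is switched on, and also when your control is fully switched on already. Medium built on Advanced DMEM/F12 can push astrocytic Nrf2 to an apparent ceiling, and the rise needs no neurons, cAMP or GDNF. So dropping those supplements is unlikely to help, and repeating the experiment just measures no induction more precisely.

What should you do? Take astrocytes alone, at the same density and for the same time, in three media: maintenance, your differentiation medium, and Neurobasal with B-27. Give each vehicle or 40 micromolar dimethyl fumarate for about 30 hours. Divide each vehicle reading by the maintenance vehicle reading, then each treated reading by its own vehicle. If the first ratio is high and the second is near one, suspect saturation. Check assay linearity, and use Nrf2 siRNA against a non-targeting control to confirm the cause.

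Then change the base. Neurobasal with B-27 is your best first bet, although the evidence is thin and comes from astrocytes alone, with added potassium chloride. Show that your neurons differentiate and your co-cultures respond before you scale up.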